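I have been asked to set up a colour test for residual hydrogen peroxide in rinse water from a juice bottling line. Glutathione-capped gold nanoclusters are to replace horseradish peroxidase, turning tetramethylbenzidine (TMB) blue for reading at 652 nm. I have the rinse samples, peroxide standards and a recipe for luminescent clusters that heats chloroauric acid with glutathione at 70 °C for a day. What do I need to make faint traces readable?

Ordinarily I would copy that recipe, but it grows the clusters near pH 2, forfeiting most of their catalytic activity. Growth at pH 10 makes them roughly thirty times faster, with little change in size or ligand content. So before heating I will add seven equivalents of NaOH per gold and confirm a pH near 10. The TMB reaction still belongs at about pH 3, because neutrality slows it. Since the evidence is limited, I will also make an unadjusted batch and compare initial rates at equal gold.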